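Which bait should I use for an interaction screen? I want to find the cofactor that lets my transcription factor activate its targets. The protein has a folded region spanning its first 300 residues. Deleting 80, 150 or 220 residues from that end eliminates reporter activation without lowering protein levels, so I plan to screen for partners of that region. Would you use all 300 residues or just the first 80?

Before choosing either, delete all 300 residues, with a few endpoints around that boundary, and test what remains against full-length and empty-vector controls. Each current mutant carries a broken piece of the fold, which could disable an otherwise competent protein without reducing its abundance. Activation may return once that piece is gone. If it does, even weakly, the remainder can activate without this region, and both baits could miss your cofactor. If the complete deletions stay inactive but accumulate and bind DNA, screening with the whole region is better justified.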